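Transport assays are meant to reveal which proteins carry cargo toward the cell surface. Yet depleting one export protein, SEC23A, barely slows cells making little cargo, probably because a related protein copes. The defect becomes clear in heavily loaded cells.

Screens of fungal genes have a similar blind spot. A suppressor of plant immunity does nothing visible beside the plant's receptor until a trigger provokes the cell death that it blocks. In each case, a component's importance shows only when its pathway is put to work.

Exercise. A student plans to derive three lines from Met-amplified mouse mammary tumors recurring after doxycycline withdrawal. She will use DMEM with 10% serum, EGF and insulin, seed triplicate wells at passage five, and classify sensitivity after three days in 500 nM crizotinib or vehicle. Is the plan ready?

Solution. Nothing here ensures that Met is working. Its counterpart to cargo or trigger is its ligand, HGF, available from tumor stroma but possibly scarce in this medium. If controls scarcely multiply, crizotinib has little growth to remove, and sensitive lines will be misclassified.

Amplification does not guarantee freedom from HGF, and serum, EGF and insulin may not substitute. Because laboratories disagree, she should measure the requirement. She should add 250 ng/mL HGF from first plating and maintain a smaller culture without it. She should then compare vehicle, HGF, crizotinib, and HGF plus crizotinib, calculating doublings as log2(final count/starting count). No line should be called resistant unless its matched control grew.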